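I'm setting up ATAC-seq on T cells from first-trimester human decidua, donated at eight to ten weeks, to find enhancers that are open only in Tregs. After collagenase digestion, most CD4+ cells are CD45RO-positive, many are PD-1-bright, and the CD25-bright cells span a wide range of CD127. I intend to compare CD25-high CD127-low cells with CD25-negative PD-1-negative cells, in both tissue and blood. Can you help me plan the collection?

That spread of CD127 among CD25-bright cells suggests your cutoff may discard Tregs, as happens at term. Pilot a CD25-high CD26-low gate, reserving CD25/CD127 for blood. Make your comparator CD25-low/intermediate regardless of PD-1, with a gap between gates. PD-1-bright cells lacking FOXP3 are probably conventional, and losing them could make activation enhancers seem unique to Tregs.

This advice comes from term tissue, where reports already conflict. Revalidate at your gestational age by staining several donors' spare cells for FOXP3 and Helios, then judging both Treg gates on recovery and purity.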